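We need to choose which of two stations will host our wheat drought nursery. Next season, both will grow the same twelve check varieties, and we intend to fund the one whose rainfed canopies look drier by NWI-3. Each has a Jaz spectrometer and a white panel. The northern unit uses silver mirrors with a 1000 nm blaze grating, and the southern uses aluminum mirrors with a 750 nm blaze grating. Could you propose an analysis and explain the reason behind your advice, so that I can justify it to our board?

A straight comparison of station means could send the money to the wrong place. Your two configurations give correlated but offset NWI-3 values in wheat, and each belongs to just one station. Instrument and station differences are therefore mixed together, however many varieties you measure. Don't count on the panels to separate them.

Tell the board that the offset is known, but only from a passing report that offers no size or direction. Its cause isn't established. The optics might capture 970 nm light with different efficiency. Alternatively, individual units might differ in wavelength calibration, dark correction or viewing position, regardless of optics. The following plan applies either way, because it measures the disagreement directly.

First, and above all, bring the instruments together and read the same wheat plots simultaneously, covering both wet and dry canopies. Each crew should retain the panel, height, field of view and processing it will use at home.

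Second, calculate (R970 − R880)/(R970 + R880) for each reading, and subtract the southern instrument's value from the northern one's, plot by plot. Compare these differences with the smallest station contrast that would influence your choice. A high correlation or excellent repeatability cannot answer that question.

Third, if the differences are negligible, leave the data alone. If they are systematic and large enough to matter, put the northern values on the southern scale. Try subtracting the mean difference first, or use a fitted line if the difference changes with the index.

Fourth, check any correction on plots that played no part in fitting it, preferably read on another day. Include the remaining error in the uncertainty of the station contrast, and don't assume the correction carries into later seasons.

If the instruments agree, or the correction passes, fund the drier station provided the contrast stands clear of that uncertainty. If the differences are large and erratic, or joint readings cannot be arranged, compare varieties only within stations, report the station contrast as confounded, and leave NWI-3 out of the funding decision.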